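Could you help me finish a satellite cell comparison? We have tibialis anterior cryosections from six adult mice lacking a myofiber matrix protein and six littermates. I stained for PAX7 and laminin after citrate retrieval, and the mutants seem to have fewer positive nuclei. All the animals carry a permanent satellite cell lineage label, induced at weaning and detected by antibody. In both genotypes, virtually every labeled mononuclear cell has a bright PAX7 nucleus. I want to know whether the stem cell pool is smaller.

Keep your stain and count as usual. PAX7 counts mislead when a mutation lowers the protein in each cell, as can happen after deleting an upstream regulator. Surviving cells then fall below detection even though littermates stain well. In your mice, that would leave lineage-labeled cells with faint or missing PAX7. Your labeled cells are bright in both genotypes, so the protocol already detects the mutant population and needs no further optimization.

1. Choose sections at matched levels of the muscle belly, spaced so that no nucleus can appear twice. Sample the same number from each mouse.
2. Stain any remaining slides with your existing citrate protocol. Include both genotypes and a no-primary control in every batch, and stain an adjacent section for myosin to define muscle area.
3. Code the slides to hide genotype. Image whole cross-sections, or systematically spaced fields, at fixed settings.
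4. Define a satellite cell as a PAX7-positive nucleus beneath the basal lamina, confirmed with a DNA counterstain. Apply the same rule and threshold throughout.
5. For each mouse, divide the total count by the total muscle area sampled. Also calculate cells per 100 fibers, because a change in fiber size can alter density without altering the number of cells per fiber.
6. Plot one value per mouse and estimate the difference between genotypes with a 95% confidence interval, for example by Welch's method. Sections from one animal are not independent replicates.
7. Report the agreement between PAX7 and the lineage label alongside the counts. If you measure intensity, present it separately.

If both normalized counts are convincingly lower in the mutants, you can conclude that this muscle has fewer satellite cells.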